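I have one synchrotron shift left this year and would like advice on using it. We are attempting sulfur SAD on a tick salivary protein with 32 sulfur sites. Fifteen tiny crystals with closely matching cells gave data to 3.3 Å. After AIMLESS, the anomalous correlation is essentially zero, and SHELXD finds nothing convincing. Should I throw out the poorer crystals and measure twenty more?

Remerge before doing either. Sulfur differences are around 1%, so leftover scaling errors can bury them, and the merging program can decide whether you find the sites. Give all fifteen consistently indexed, unmerged data sets to phenix.scale_and_merge, keeping Friedel mates separate. It scales locally and weights data sets to preserve anomalous differences. Support for this is limited, so compare SHELXD results from both merges. If the signal stays weak, spend your shift on long, low-dose sweeps, aiming for multiplicity of several hundred and overall I/σ well over 100.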